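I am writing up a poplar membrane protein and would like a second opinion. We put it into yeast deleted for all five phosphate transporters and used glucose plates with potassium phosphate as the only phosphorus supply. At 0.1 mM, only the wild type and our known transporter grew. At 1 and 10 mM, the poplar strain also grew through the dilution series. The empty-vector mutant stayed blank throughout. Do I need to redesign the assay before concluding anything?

Your assay can stay as it is. A redesign is warranted when a candidate gives no clear rescue anywhere in the phosphate range. It might then be importing too little to support the cell unaided, and duplicate plates with 1 mM glycerol-3-phosphate can provide enough background nutrition to reveal it.

Your strain grows at 1 and 10 mM with no other phosphorus source, and its empty-vector control does not. The construct therefore meets the whole demand at those concentrations. The blank at 0.1 mM does not cancel that result, and you have no need for supplemented plates.

Show all three concentrations with their controls, and state that the gene complements at 1 and 10 mM. Check growth and phosphorus per dry mass in at least three independent cultures. Avoid assigning an affinity from the plates, since low expression or poor delivery to the membrane could also explain the threshold. Radiolabeled phosphate uptake over a concentration range would settle the kinetics. Any claim about its role in poplar needs evidence from the plant.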